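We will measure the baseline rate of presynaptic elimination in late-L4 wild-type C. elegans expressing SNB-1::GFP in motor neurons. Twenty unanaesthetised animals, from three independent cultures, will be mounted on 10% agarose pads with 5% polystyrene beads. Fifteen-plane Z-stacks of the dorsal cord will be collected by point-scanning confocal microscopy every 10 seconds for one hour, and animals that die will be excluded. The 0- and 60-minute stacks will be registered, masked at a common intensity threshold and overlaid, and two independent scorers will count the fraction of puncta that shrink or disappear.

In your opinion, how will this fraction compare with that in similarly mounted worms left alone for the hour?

The score responds to the number of pixels whose GFP fluorescence exceeds a fixed threshold. Removing a synapse lowers that number, but so does anything that dims an intact one. As a punctum fades, its edges fall below threshold first, so bright puncta shrink and faint ones vanish.

Imaging every 10 seconds for an hour delivers about 360 stacks, or 5,400 scans. The pinhole rejects out-of-focus emission, but excitation still passes through the cord while neighbouring planes are scanned. As a rough illustration, losing only 0.1% per stack removes 30% of the signal, and 0.2% removes half. Either would push many small puncta below threshold. Transport from outside the field is unlikely to replenish vesicle-bound SNB-1::GFP fast enough. A cord with no elimination at all could therefore show substantial apparent loss, and both scorers would agree on it.

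The same exposure could also injure neurons and disturb vesicle clusters well short of killing the animal, so excluding dead worms does not remove that effect, although it is probably secondary to bleaching. Compression, lack of food and small movements may alter the score too, but similarly mounted worms largely share these, so they should contribute little to the difference.

The repeatedly scanned worms will most likely show a higher fraction of shrinking or disappearing puncta, mainly because of bleaching, and will overstate baseline elimination. Since the analysis uses only the first and last stacks, the simplest remedy is to collect just those two. If intermediate events matter, a few low-power stacks can be added and checked against the two-stack group. A general decline in punctum brightness confined to the scanned stretch of cord would point to bleaching. Normalising intensity before thresholding can partly correct for that, but cannot undo photodamage.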